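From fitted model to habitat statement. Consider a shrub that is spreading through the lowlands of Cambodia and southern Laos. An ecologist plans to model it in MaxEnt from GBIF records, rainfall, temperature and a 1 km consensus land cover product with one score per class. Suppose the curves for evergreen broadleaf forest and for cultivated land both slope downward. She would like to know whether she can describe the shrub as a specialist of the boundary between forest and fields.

Two very different classes decline together, and both are consensus scores. Such scores reflect how well the source maps agree as well as how much cover is present. A pixel that scores low for both forest and cultivation could be a boundary, another kind of cover, or a place that the maps label differently. The curves cannot separate these cases.

In MaxEnt models of invasive herbs and shrubs in Southeast Asia, suitability mostly falls as influential class scores rise, and many highly suitable sites lie where no class scores high. The evidence is visual and comes from one product, with no statistical test. It is still reason enough to work through four steps before naming a habitat.

First, inspect the marginal curves of the influential classes, beginning with those above 5% permutation importance, and note whether contrasting classes all decline. Second, exclude open water and map the highest class score in each pixel. Third, and most important, set this map beside predicted suitability and look for suitable sites where the maximum is low. The comparison is made by eye, with no fixed cutoff. Fourth, if suitable sites concentrate there, report that association and draw no habitat preference from the curves alone.

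The overlap does not prove classification error, since both maps derive from the same layers. The model may be tracking classification uncertainty, or the shrub may grow, or be collected, mostly in disturbed mosaics where maps also disagree. Dropping land cover could therefore discard real signal.

To decide whether to keep the layers, view a sample of low-maximum presence sites in finer imagery. Real mosaics fit either preference or collection bias. Uniform cover points to classification problems, for which the first thing to try is substituting quantitative measures of vegetation structure or function.

The ecologist should make the two maps now. If they overlap in this way, she should replace "boundary specialist" with "predicted suitability is high where land cover is uncertain or mixed."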